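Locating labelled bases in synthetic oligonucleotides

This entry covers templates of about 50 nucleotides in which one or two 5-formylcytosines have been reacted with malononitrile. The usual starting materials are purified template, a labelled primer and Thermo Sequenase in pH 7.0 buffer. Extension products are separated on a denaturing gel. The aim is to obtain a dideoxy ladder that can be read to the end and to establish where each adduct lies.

The choice that matters most is to keep dATP low and dGTP high. The adduct reads as T in conversion sequencing, which makes extra dATP seem helpful. Under these conditions, however, the enzyme can insert A or G, and it pauses after A, leaving truncated products in every lane.

1. Prepare the nucleotides at final concentrations of 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP. The fourfold excess of dGTP over dATP steers insertion towards G, which allows cleaner read-through.
2. Set up six 10 µL reactions, each with 3 pmol primer, 4 pmol template and 2 U enzyme, so that the lanes are comparable.
3. Give the first four tubes 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP, respectively. These provide the ladder, although ddGTP termination can make the adduct resemble C.
4. Give the fifth 112.5 µM 3,7-dideaza-ddATP, which may need custom synthesis. Hold the pH at 7.0, where its protonated base pairs with the adduct in preference to T. Use less if bands appear at template T positions.
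5. Leave the sixth without terminator to reveal background pausing.
6. Incubate at 60 °C for two hours, because insertion at the adduct is slow.
7. Run the gel. Assign an adduct only where lane five has a strong band beyond that in lane six, since a pause alone also makes a band.
8. If pausing remains heavy, reduce dATP:dGTP again, scaling each canonical terminator with its dNTP to preserve the ladder. Compare stalled with full-length product and watch for stops from dATP shortage. Mass spectrometry of stalled material can identify the inserted base.

Expect qualitative reads with some residual pausing. Experience is limited, so retest the ratio for another enzyme, pH or longer template. The recipe is unvalidated for genomic DNA and PCR, and it is unsuitable for C-to-T conversion assays, which depend on A insertion.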